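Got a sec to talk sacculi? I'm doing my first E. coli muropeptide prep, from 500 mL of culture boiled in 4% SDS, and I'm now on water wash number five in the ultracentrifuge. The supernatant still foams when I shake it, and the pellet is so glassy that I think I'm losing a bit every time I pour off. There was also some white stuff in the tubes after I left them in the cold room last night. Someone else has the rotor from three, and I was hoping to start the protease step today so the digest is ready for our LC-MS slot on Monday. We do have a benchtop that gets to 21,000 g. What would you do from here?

I'd keep washing, but warm, and use the ultracentrifuge until three. The foam means SDS remains, and the white stuff is almost certainly SDS that precipitated in the cold and will pellet with your sacculi.

Resuspend thoroughly in water, warm to about 60 °C until the white material dissolves, then top up with lukewarm water and spin at 100,000 g or more for 30 to 45 minutes at 25 °C. Avoid potassium buffers, which also precipitate SDS. Glassy pellets are normal, so mark their position, pipette off rather than pouring, and save the supernatants. Once the foam is gone, wash once more, or confirm with the Hayashi methylene blue test.

If time runs out, continue in microtubes at 21,000 g for 20 to 30 minutes at room temperature. Recovery can be lower, so try one tube first. If it pellets poorly, leave the suspension at room temperature until the rotor is free.

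You can start the protease today, since Pronase tolerates traces of SDS. In 10 mM Tris at pH 7.2, use 100 µg/mL alpha-amylase for one to two hours at 37 °C, then 200 µg/mL preincubated Pronase for an hour at 60 °C. Boil in 1% SDS to stop it. The washes after that are the critical ones, because SDS interferes with both the muramidase and Monday's LC-MS.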